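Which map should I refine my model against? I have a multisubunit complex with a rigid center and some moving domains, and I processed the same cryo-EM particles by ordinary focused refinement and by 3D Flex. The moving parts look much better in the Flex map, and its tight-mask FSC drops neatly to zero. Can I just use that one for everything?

Possibly, but first plot the unmasked half-map FSC to Nyquist for both jobs. Flex halves share a deformation model, and a tight mask can hide correlated background noise. If the Flex curve stays near zero after falling, use that map to its local resolution. A late bump or plateau missing from the ordinary job suggests overfitting. In that case, keep Flex only for restrained fitting of moving domains resolved well short of that feature, low-pass filtered to their local resolution. Refine the full model against the focused map with reference restraints.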